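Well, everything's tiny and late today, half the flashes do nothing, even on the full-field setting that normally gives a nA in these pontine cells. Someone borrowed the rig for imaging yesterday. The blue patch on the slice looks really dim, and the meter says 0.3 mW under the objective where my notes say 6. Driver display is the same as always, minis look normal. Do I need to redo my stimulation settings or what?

No, leave your settings alone. You're getting a twentieth of your usual light, which explains the small, late responses and failures, and normal minis suggest the cells are fine. Most likely something was left in the light path after the imaging.

Put the meter under your usual objective, set to about 470 nm, and turn the light on continuously. Look first for a neutral density filter, then a different filter cube or a beamsplitter in the wrong position, then a closed aperture or field diaphragm or a half-open shutter. Change one thing at a time and watch for 6 mW. Asking yesterday's user what they moved may be quicker still.

If all that looks right, switch the source off, reseat the fibre or light guide, and check for kinks or a shifted collimator. Then measure at the source and work forwards to find the loss. Low output at the source itself points to the driver mode, control voltage or a failing emitter, so try a spare. Don't turn up the drive to compensate, as you could overdo it badly once the obstruction is removed.

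Once you're back near 6 mW, check that a fresh cell gives about a nA, and exclude today's dim-light evoked responses. Tape a photo of the correct slider and turret positions to the rig for the next borrower.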